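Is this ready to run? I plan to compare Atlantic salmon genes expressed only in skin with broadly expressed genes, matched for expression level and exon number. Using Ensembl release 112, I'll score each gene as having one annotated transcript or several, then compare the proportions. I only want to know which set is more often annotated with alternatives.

Best answer: With counts from an automated catalogue, it's sensible to ask whether the large ones have been clipped, since clipping lowers averages and tends to hide differences. This annotation does stop at ten transcripts per gene, probably for a technical reason. Anyone comparing mean counts should read ten as "ten or more" and set those genes aside in every group.

To affect your answer, though, clipping would have to move a gene across your dividing line, which lies between one and two. A gene listed with ten belongs under "several" whether its full count is ten or thirty, so neither proportion changes.

Run it as planned, with the ten-transcript genes included among those that have several.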